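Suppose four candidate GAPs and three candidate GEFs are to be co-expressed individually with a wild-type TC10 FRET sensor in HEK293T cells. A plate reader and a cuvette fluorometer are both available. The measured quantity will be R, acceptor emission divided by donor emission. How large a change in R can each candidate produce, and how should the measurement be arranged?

Each sensor molecule is either active or inactive, and R comes from their pooled light. It therefore lies between a floor, F, and a ceiling, C. If sensor alone reads B, then:

Largest possible GAP decrease = B − F

Largest possible GEF increase = C − B

These sum to C − F, so room in one direction costs room in the other.

Preparation sets B. For TC10 in HEK293T cells, serum-starved, trypsinized, chilled suspensions give B ≈ F. The available decrease is then about zero, however strong the GAP. Fixed, attached monolayers give B close to C, leaving little available increase. Preparing all seven candidates alike would thus handicap one group. Lost adhesion probably explains the shift, though starvation could too, and the algebra holds either way.

To make B − F large, test the four GAPs in unstarved monolayers, fixed in place 48 hours after transfection, with p50RhoGAP as a positive control. To make C − B large, starve the three GEF cultures for 6 hours from that time, trypsinize briefly and hold in cold PBS on ice. Score every candidate against the B of its own preparation.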